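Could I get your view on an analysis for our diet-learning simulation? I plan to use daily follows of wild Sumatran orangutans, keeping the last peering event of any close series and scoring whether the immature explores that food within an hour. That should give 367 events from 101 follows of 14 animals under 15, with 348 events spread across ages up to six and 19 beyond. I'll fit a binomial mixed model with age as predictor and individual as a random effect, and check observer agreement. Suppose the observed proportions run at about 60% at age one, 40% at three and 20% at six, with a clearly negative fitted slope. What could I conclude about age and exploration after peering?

A binomial mixed model fits a line to the log odds of exploring, with the random effect allowing for repeated observations of each animal. Keeping only the last peering event in a series also helps avoid counting one bout several times.

Points at the far end of the age range can pull on that line, so I wonder about the 19 events beyond age six. To create a false trend, they would have to supply a decline that the younger animals lack. But they are only about 5% of the data, and your proportions already fall from 60% to 40% to 20% within the range holding the other 348 events. Those proportions correspond to log odds of roughly 0.4, −0.4 and −1.4, which is close to a straight line. The older events could adjust the slope, but they cannot be the source of that decline.

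So, given good observer agreement, you could conclude that younger immatures are more likely to explore a food within an hour of peering, with the probability falling about threefold between ages one and six. That is roughly a 30% drop in the odds per year. It fits the idea that peering is most closely tied to hands-on practice early in diet learning. I would use the fitted curve and its uncertainty in the simulation, where it will be best supported up to age six.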